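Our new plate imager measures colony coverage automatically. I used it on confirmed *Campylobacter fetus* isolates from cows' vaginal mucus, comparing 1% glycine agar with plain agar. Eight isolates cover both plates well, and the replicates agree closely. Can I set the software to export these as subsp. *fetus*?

Such images arise whenever a strain tolerates 1% glycine, and subsp. *venerealis*, including biovar intermedius, can tolerate up to 1.1%. Measuring that plate more precisely cannot separate the subspecies.

Export the eight as undetermined, then image them on 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, calculated with the blood included. Have the software assign presumptive *fetus* only for clear growth above 1.1%. This limit has little validation, so first make sure that it separates genotyped *fetus* from classical *venerealis* and intermedius on your own plates.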